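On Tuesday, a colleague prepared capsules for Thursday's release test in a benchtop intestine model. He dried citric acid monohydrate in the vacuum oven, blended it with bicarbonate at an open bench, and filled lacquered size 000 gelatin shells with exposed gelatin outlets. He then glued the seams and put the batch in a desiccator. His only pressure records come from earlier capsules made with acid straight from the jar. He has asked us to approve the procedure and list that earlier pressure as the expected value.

The earlier value should not be carried over, because this batch may burst at less than half that pressure. The oven removed water that helps the powders react inside a nearly watertight shell. Slower gas production leaves the outlet wet for longer, which probably weakens it before it opens. Meanwhile, filling in room air left the batch open to deterioration, and the desiccator may make the shells brittle.

He should remake it with acid straight from the jar, using 1.2 parts bicarbonate per part acid and about 420 mg per shell. Blending, filling, sealing with UV-curing glue and closing in foil should all take place at 15–19% relative humidity. The heat-sealed pouches belong on a room-temperature shelf, without desiccant. This should hold burst pressure for about three days, at the price of later firing.

Since the supporting evidence is modest, approval should await pressure traces from at least five fresh and five stored capsules. He should also inspect them, as clumping and wall holes suggest premature reaction, while intact walls after a long lag suggest insufficient water.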